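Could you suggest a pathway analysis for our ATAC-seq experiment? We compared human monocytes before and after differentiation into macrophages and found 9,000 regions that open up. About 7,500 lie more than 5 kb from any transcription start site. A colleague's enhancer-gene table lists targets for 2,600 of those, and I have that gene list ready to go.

Your table leaves 4,900 distal regions without a gene. Link catalogs are very incomplete, so excluding those regions would discard real signal and cost sensitivity. Use the listed targets for the 2,600, and give the other 4,900, along with the promoter peaks, to the gene with the nearest start site. Expect links to improve on simple proximity only when you fill the gaps this way. Don't stretch enhancers to 1 kb to gain overlaps, since that tends to worsen enrichment results. Then run Poly-Enrich, adjusting for each gene's assigned sequence length.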